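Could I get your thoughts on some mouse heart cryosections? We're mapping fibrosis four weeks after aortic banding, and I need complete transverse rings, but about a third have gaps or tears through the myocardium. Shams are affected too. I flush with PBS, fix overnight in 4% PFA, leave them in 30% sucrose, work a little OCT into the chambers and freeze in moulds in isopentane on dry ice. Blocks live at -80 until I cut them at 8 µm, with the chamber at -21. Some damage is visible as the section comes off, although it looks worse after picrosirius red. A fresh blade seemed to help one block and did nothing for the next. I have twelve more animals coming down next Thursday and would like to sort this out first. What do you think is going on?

My best bet is that the wall is poorly supported where OCT hasn't filled the cavity or bonded to the sucrose-wet tissue. Small tears start at the blade, then the acidic stain lifts and widens them. Cut the hearts into 3 to 4 mm rings, leave them in sucrose until they sink, then give them a few hours in 1:1 sucrose and OCT. Blot, transfer to pure OCT for 30 minutes and chase out bubbles before freezing.

The blocks may also be too cold. Give them 30 to 45 minutes in the cryostat, and try 10 µm with a slow, even stroke, warming to -18 if they shatter. To limit staining damage, use charged slides and dry them for at least an hour.

Check a bad block's face first. Voids or separation beside the tissue implicate embedding, while an intact face with cracks parallel to the blade in the section suggests temperature. A defect that stays in the same anatomical spot after rotating the block is already in the tissue, from handling or freezing.

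Try this on a spare heart before Thursday. If it still tears, put a midventricular ring from each animal into paraffin, which is excellent for picrosirius red, and freeze the rest.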